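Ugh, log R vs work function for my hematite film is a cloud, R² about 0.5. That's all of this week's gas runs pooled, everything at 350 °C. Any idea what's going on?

My best bet is the pooling. Log R only tracks work function along one line if band bending is all that changes and the baseline stays put. Several good lines with different offsets can easily give an R² of 0.5.

Replot it coloured by run, with points joined in time order. Then reference each exposure to its preceding air baseline and plot ln(R/R₀) against the work function change. If parallel lines collapse into one, it was drift in the tip or film between runs, and you're done.

If the data separate by gas or humidity instead, surface dipoles, especially from water and hydroxyls, are probably shifting the work function without a matching resistance change. Fit those conditions separately. Loops within a run suggest the signals settle at different rates, so keep only plateau values and lengthen the steps. A repeatable bend or reversal could be hematite switching between n-type and p-type surface conduction, in which case fit each branch.

For scale, simple depletion control at 350 °C gives about one decade of resistance per 124 meV.

If individual runs are still clouds, check for heater pickup and poor contacts. Then settle the film overnight in dry air at temperature and run one oxygen series up and down without moving the tip.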